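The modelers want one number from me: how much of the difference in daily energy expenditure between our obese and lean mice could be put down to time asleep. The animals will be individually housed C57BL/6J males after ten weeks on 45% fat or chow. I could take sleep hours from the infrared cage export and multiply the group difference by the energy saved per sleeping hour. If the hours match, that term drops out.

That calculation is only as good as the sleep difference I feed it. In obese males like ours, scoring pauses between beam breaks misses the extra one to two hours of daily sleep that EEG shows. I could hand over a zero and wrongly remove sleep from the energy budget. Moving the cutoff from 40 seconds to 20, 30 or 50 won't rescue it.

I'll supply the beam counts as locomotor activity, book EEG/EMG for both diet groups in identical housing, and calculate the sleep term from those recordings.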